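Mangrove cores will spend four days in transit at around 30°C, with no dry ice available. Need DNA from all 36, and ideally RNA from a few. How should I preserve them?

I'd subsample in the field into a preservative such as DNA/RNA Shield, which protects both DNA and RNA without freezing. Intact cores will keep changing at 30°C, especially once oxygen reaches the anoxic layers.

Section each core promptly and sample the centre with a sterile cut-off syringe, avoiding roots. Put about 0.5 g into 4.5 mL of Shield and shake until fully dispersed, since clumps of mud stay unprotected inside. Duplicate tubes at one depth from all 36 cores will take about 325 mL. Include a couple of field blanks, and bag separate sediment for water content and salinity.

For the RNA cores, preserve about 2 g in 18 mL within minutes of coring, again in duplicate. Four days at 30°C should be fine for DNA but is less certain for RNA, so use a shaded, insulated box with gel packs if available. Freeze at −80°C on arrival and extract the RNA first. Shield lyses cells, so extract from the whole slurry, because much of your nucleic acid will be in the liquid.

LifeGuard is an alternative if you use the RNeasy PowerSoil kit, although I'd want it kept cool. If cost is the obstacle, use at least five volumes of 95 to 100% ethanol for the DNA samples, allowing for flammable shipping rules, and save Shield for RNA. I'd avoid RNAlater, which can precipitate humics and give poor recovery from sediment.

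Before leaving, hold some similar mud in your preservative at 30°C for four days and compare it with a frozen portion. That tests both storage and kit compatibility, and shows whether you need extra inhibitor removal. Prefill and weigh the tubes too, so you can get sediment masses without a field balance.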